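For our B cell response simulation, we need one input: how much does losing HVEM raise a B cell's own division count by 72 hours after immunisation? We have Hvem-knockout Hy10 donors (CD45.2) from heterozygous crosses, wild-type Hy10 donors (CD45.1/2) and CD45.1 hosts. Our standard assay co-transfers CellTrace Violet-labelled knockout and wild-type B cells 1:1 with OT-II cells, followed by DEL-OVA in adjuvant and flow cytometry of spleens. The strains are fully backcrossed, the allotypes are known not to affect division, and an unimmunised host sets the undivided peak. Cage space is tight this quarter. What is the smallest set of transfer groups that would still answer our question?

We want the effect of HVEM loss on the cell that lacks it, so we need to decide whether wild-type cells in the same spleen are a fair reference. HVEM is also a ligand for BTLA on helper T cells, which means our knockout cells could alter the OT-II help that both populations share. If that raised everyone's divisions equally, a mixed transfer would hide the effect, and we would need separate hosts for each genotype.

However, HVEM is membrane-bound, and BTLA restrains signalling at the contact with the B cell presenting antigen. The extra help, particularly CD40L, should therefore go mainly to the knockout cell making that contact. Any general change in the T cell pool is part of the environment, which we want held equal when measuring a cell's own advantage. But does that extra help come at the neighbours' expense? Both populations draw on the same OT-II cells, and knockouts make up half the transferred B cells. If help is limited, the wild-type cells may divide less than they normally would. The same gap within a mouse could then mean a knockout gain, a wild-type loss or any mixture of the two, and our simulation would enter all of it as gain. Backcrossing and neutral allotypes do nothing to exclude this. We can't tell how large the shift is without seeing wild-type cells that have only wild-type competitors.

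Our heterozygous crosses supply CD45.2 wild-type littermates for that purpose. We'll run two immunised groups of similar size, knockout plus CD45.1/2 wild type and littermate plus the same CD45.1/2 preparation, both at 1:1 with identical cell doses, alongside the unimmunised host. Our input will be the difference in mean division number between the two CD45.2 populations, with mice as replicates. We'll compare the CD45.1/2 partners across groups separately to reveal any suppression, since merely subtracting the control gap would leave their loss in our estimate.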